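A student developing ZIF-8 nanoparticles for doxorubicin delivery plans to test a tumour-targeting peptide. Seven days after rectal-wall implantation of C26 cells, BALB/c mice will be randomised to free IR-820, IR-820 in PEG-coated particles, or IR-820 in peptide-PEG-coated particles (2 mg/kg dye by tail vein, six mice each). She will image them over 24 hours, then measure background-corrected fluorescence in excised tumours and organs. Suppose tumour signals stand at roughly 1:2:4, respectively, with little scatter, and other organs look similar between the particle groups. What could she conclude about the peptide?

The camera responds to IR-820 in the excised tissue, weighted by how brightly it emits there. If the peptide did nothing, I would expect the two particle groups to match, since they share the core, PEG coating and dye dose. Instead, they differ twofold.

Could something else supply that signal? IR-820 can be quenched when packed into particles and brightens on binding albumin, so faster release could mimic greater delivery. But the peptide would have to double the brightness in tumours while leaving other organs unchanged. A general change in leakage, or in circulation time, should also show in the liver, spleen or other organs.

I also wonder about dye cleared through bile, because faeces pass right beside a rectal tumour. That could confuse the live images, but excised tumours can be freed of gut contents, and similar liver signals give me no reason to expect consistently more contamination in one particle group.

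Finally, IR-820 is not doxorubicin, and the cargo can affect ZIF-8 stability and release. That limits extrapolation to drug concentrations, but both particle groups carry the same cargo, so it does not explain their difference.

I think she can conclude that adding the peptide improves tumour delivery of the particles' dye, roughly doubling the signal at 24 hours over PEG alone in this model, without an evident change in the other organs measured. That supports taking it forward. A scrambled peptide or competition experiment would establish receptor specificity, and doxorubicin delivery and efficacy would need their own measurements.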